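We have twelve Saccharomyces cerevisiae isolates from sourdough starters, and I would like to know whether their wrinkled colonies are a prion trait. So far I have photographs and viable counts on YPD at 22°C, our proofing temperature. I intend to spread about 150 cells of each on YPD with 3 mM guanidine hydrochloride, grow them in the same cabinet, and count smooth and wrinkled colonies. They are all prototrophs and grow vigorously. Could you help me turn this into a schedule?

Schedule a dose test first. Guanidine at 3 mM hardly troubles wild-type yeast at 30°C, but near 22°C it can slow or prevent colony formation, particularly from dilute suspensions like yours. Prototrophs suffer too. This is known only qualitatively, from a few laboratory strains, so check your isolates directly.

1. Spread each isolate at your intended density on 0, 0.5, 1, 2 and 3 mM, at both 22°C and 30°C. Use one plate batch and include a laboratory wild type.
2. Compare colony sizes on the same day, then wait for late colonies. Divide counts with drug by counts without.
3. Treat at 30°C if the trait survives that temperature without drug. Otherwise, take the highest dose that reliably yields separate colonies at 22°C.
4. Passage through single colonies alongside a prion-bearing reporter, since a reduced dose may cure incompletely.
5. Score reporter curing and isolate wrinkling on drug-free plates at 22°C, against untreated lineages.

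An isolate that stalls on cool guanidine plates has not thereby shown that it needs a prion or Hsp104, the chaperone guanidine inhibits.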